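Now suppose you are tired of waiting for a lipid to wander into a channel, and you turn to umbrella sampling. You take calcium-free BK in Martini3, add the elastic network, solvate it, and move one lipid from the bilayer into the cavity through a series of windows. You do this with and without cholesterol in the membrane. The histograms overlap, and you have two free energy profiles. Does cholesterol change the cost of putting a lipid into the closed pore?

Run both sets of windows again with water kept out of the cavity. Delete the water there, then give water beads alone the potential V = ½k(R − r)² whenever their distance r from the cavity centre is below R. Start at 1.1 nm, and tune R and k until only the cavity stays empty. The sphere won't follow the protein, so restrain the backbone at about 1 kJ/mol/nm² in wet and dry windows alike.

Why double the work? Umbrella sampling improves sampling along the lipid's path, but it doesn't free the protein. Atomistically, this pore usually narrows and dewets. Your model can stay full of water, so a beautifully converged profile may describe pushing a greasy tail into the wrong environment. Remove the water and entry can become much easier, while the gap between membranes may disappear.

So report the cholesterol effect twice, tentatively calling wet an intermediate and dry fully closed. The evidence behind this is narrow, so count water in your own windows. And remember that neither profile tells you how often the pore dries.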